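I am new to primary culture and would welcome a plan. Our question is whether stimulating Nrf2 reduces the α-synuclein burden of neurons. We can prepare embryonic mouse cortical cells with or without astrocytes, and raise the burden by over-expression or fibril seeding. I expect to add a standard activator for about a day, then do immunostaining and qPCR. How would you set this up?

Your choice of drugs matters most. These neurons repress Nrf2 epigenetically, so they first need trichostatin A (TSA). Follow it with CDDO-TFEA. The usual activator, tBHQ, does not detectably lower over-expressed α-synuclein at 10 µM even after TSA, so relying on it would have you reject a working pathway. It also stresses and kills neurons at that dose, though nobody has settled whether it fails through stress or through weak activation.

1. Use astrocyte-free cultures for the neuronal measurements. Astrocytes turn on Nrf2 targets even beside unresponsive neurons, which would make your qPCR falsely reassuring.

2. Find a tolerated activator dose. Titrate it against Srxn1 in separate astrocyte cultures, and against Jun and survival in neurons. Expect 250 nM CDDO-TFEA alone to induce astrocyte Srxn1 strongly, with no neuronal Jun induction or death over short exposures.

3. Confirm de-repression by showing that 16 hours of TSA increases Nrf2 mRNA.

4. For the main experiment, apply 1 µM TSA for 8 hours and then 250 nM CDDO-TFEA for 24 hours.

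5. Include vehicle, each drug separately and Nrf2-knockout neurons. Neither drug works alone, and the lowering should vanish in the knockout.

6. Verify that the pair induces Hmox1 and Nqo1. Read Jun and survival here too, because how well neurons tolerate the two together is not established.

7. Quantify α-synuclein directly, since induced targets do not guarantee less protein. The over-expressed protein should fall. With seeding, expect roughly half the aggregate staining, while the neurons' own soluble α-synuclein is spared.

These expectations come from brief treatments in trophically deprived medium, so keep all the checks whichever medium you choose. If the protein stays level, revisit de-repression and target induction before interpreting the result. If it falls and the neurons remain healthy, make this your working protocol.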